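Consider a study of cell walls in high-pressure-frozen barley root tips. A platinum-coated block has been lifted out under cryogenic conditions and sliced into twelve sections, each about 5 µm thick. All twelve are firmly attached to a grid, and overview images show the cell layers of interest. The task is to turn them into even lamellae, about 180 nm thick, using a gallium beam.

Every freshly cut section has a bare top, even when its parent block was coated. A beam polishing the leading face enters through that top and probably carries its irregularities downward as grooves. Platinum deposited on the grooved face contains gaps, which cause curtains, or thickness streaks along the milling direction. Gentle polishing followed by coating is therefore insufficient.

**Cap the top first, then polish the face, then coat it.** Starting with the grid perpendicular to the gas injector, deposit organometallic platinum for about 20 seconds. Turn the grid perpendicular to the ion beam and polish through the cap with a cleaning cross-section (30 kV, 1 nA, depth about 4 µm). Coat the faces for about 60 seconds at a milling angle near 10°. Thin at decreasing currents, finishing at 50 pA with 0.4–0.8° of overtilt.

The evidence is qualitative and laboratories report mixed results, so check a spare section by cryo-TEM for an unbroken platinum band with few streaks behind it.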